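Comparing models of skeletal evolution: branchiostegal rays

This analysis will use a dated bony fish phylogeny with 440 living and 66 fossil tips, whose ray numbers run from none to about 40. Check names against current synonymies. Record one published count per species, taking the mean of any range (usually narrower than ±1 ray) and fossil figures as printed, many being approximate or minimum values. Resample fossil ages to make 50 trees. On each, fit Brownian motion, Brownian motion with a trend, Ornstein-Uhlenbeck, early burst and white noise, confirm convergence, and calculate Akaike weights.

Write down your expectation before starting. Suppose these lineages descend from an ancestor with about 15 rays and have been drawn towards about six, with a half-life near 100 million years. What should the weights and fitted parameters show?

Let's draw the expected path first. A half-life of 100 million years takes the mean from 15 rays to 10.5, then 8.25, and to about 6.6 after 400 million years. Living species have largely forgotten the root, so the older fossils carry most of our information about the decline.

Now suppose every fit converges and all 50 trees agree, yet our answer is wrong. Working backwards, we reach the table of counts, which every tree shares. Unmodelled error makes close relatives look too different, which can favour Ornstein-Uhlenbeck and shorten its half-life. To decide the ranking, though, that error would have to rival the real differences among relatives. Ranges narrower than ±1 imply an error variance of roughly 0.3 or less, against differences of several rays between lineages. That could matter on a few very short branches, but is unlikely to change the winner.

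What about the fossil minima? Undercounting old fishes lowers the root and flattens the decline. Erasing a nine-ray drop would require routinely missing over half their rays, whereas missing one or two only makes our estimate conservative.

We should also confirm that the software estimates the root separately from the optimum and handles tips of different ages. A fit that equates the two can converge without representing this decline, but our fossils let us separate them.

So we expect Ornstein-Uhlenbeck to take most, probably nearly all, of the weight across the trees, with an optimum near six, alpha near 0.007 per million years, and a less precise root near 15, perhaps slightly lower. The trend model should find a negative slope but lose because it cannot level off. Brownian motion and early burst should get little weight, as should white noise, because relatives still resemble each other. One count per species is adequate here.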